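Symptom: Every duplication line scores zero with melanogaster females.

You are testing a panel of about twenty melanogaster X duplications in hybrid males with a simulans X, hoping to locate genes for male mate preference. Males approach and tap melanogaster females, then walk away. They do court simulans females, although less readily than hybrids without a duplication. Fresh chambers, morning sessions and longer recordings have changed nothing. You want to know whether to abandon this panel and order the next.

Likely cause: Pure melanogaster females probably present several redundant reasons for rejection, and one segment cannot override them all. The panel may still contain a segment that matters.

Remedy: Retest with F1 hybrid females alongside simulans females, and compare the two within each line. F1 females bear the melanogaster pheromone 7,11-heptacosadiene but are less strongly rejected.

1. Produce F1 females by housing melanogaster virgins, a few hours old, with double their number of week-old simulans males.

2. Try all three female types with duplication-free hybrids and a few lines. You want occasional courtship of F1 females, clearly below that of simulans females.

3. Verify that hybrids carrying the complete melanogaster X favor F1 over simulans females. Otherwise the substitute may not measure the species difference.

4. Divide each line evenly between those two targets, spending few or no males on melanogaster. About 80 males per target per line gives 80% power for a gap of 25 to 30 points across fifteen lines, so allow slightly more for twenty.

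5. Score a male as positive if he courts during at least three of 30 minutes.

6. Take each line's F1 courtship fraction minus its own simulans fraction. Run Fisher's exact test per line, apply Holm correction, and flag positive differences that stand out from the rest of the panel. Do not use duplication-free males as the baseline. Carriers may court less than half as much, possibly because of eye markers or the duplications themselves, so unremarkable lines can appear shifted.

7. Give flagged lines simulans females treated with the pheromone or with solvent only, and check that they favor the pheromone.

Limits: Skip the substitution if pilot males court melanogaster appreciably, and avoid any substitute lacking the donor cue. Experience with this remedy is sparse, and hits may not recur with similar or smaller segments, so test overlapping duplications. Recessive melanogaster alleles go undetected, which means a negative result cannot clear a region.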